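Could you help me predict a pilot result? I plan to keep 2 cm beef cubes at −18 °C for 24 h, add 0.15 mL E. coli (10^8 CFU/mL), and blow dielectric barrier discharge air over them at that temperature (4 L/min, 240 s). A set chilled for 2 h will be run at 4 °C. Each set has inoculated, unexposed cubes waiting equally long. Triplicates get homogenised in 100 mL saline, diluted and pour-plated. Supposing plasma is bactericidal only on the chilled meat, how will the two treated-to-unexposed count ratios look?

Plate counting works best on healthy, freely suspended bacteria, since it assumes that each living cell is recovered and forms a colony. Yours will be on meat, and some will freeze, which can kill them or leave them sensitive to warm agar. However, your unexposed frozen cubes suffer the same loss. If freezing halves recovery, it halves both counts and cancels from the ratio. You add 1.5 × 10^7 CFU per cube, giving roughly 10^5 per mL of homogenate, so even a severe 90% loss leaves plenty to count.

Meat also carries its own flora, which nonselective agar would include. At a rough 10^3 to 10^4 CFU/g for fresh beef, an 8 g cube contributes under 1% of your inoculum. That would matter only if killing approached two logs or more.

On your supposition, expect a treated-to-unexposed ratio near 1 at −18 °C and clearly below 1 at 4 °C, for example 0.1 for a one-log kill. Both frozen counts may be lower than the chilled control without changing that pattern. When describing the result, mention that the inoculum freezes onto the colder cubes, so that condition includes ice around the bacteria as well as a lower temperature.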